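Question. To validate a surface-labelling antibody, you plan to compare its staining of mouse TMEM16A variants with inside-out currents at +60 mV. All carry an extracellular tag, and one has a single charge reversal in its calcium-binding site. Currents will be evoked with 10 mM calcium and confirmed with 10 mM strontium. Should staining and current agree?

Model answer. The confirmation works much as the first measurement does, and methods with a common requirement miss the same things. Two stains can both miss yeast in a blood culture, possibly because the sampled drops contain none.

Here both ions prefer oxygen ligands, which is probably why the same mutations impair them. The charge reversal could stain brightly yet give no current, wrongly discrediting the antibody.

The reference should use whichever activator best survives the mutation, regardless of wildtype potency. Cadmium is about 1,000-fold weaker than calcium on wildtype but opens mutants unresponsive to both ions, with no cysteine introduced. Apply 10 mM CdCl₂ last, without chelators, and compare staining with the presence of a reversible current, whose size may be submaximal.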